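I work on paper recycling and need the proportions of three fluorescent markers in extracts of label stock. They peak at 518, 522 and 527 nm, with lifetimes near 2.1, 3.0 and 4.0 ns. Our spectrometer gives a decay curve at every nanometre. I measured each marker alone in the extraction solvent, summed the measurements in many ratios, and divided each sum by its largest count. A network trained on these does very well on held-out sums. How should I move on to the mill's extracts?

Your three peaks span only 9 nm, while the lifetimes differ almost twofold. Dividing by one number leaves small spectral differences for the network to learn. Real extracts may not reproduce them, so one marker can be inflated while another nearly disappears. Held-out sums cannot expose this.

Retrain with every wavelength's decay at equal height.

1. Remove background, start each decay at its peak, and express the references per unit concentration at equal exposure.
2. Sum them across all compositions, varying the replicates. Do this before rescaling, or the labels will be wrong.
3. Exclude dim wavelengths where fitted lifetimes scatter between replicates, since rescaling would magnify their noise. Use that selection throughout.
4. For each matrix, fit a smooth polynomial A(λ) through the channel maxima and calculate X(λ,t) = M(λ,t)/A(λ).
5. Flatten X for training, and process the extracts identically.

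The evidence for this default is limited. Before reporting to the mill, try both scalings on real marker blends of known composition, paying particular attention to the scarcest marker.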